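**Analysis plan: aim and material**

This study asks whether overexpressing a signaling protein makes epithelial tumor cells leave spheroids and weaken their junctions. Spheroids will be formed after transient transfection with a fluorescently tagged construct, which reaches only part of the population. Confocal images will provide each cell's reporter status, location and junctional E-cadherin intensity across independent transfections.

**Comparisons**

Separate reporter-only spheroids, matched for size and transfection efficiency, will supply every baseline. Reporter-negative cells in test spheroids will count as exposed, because they may carry most of the response, and using them as controls could reverse its apparent direction.

For each transfection, we will calculate the detached fraction in test spheroids minus that in controls for all cells, positive cells and negative cells. The all-cell difference is primary. E-cadherin will be compared likewise at matched locations. Effects on neighbors will remain provisional until confirmed with labeled, never-transfected cells.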